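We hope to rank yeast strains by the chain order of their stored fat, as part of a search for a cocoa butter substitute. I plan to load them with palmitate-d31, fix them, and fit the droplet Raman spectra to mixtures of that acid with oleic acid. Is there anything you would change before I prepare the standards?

Start with the phospholipids DOPC and DPPC-d62, dried at ratios from 0 to 8. They cover almost the entire range in fixed HeLa cells, where palmitate-loaded droplets look like nearly pure DPPC-d62. Your acid mixtures change with ratio but never reproduce those droplets. Incomplete mixing could be responsible, as could packing unlike that of esterified chains.

To learn whether the match carries over to yeast, overlay your most and least ordered droplets under your imaging conditions. If it does, rank strains by fitted phospholipid ratio, listing droplets outside the series as out of range.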